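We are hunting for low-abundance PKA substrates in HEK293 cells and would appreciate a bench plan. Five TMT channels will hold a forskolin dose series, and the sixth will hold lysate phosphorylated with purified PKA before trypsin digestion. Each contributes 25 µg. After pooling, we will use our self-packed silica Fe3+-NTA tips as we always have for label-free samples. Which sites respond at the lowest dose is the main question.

Change the loading buffer first, because your PKA channel cannot boost peptides that drain into the waste. After TMT labeling, phosphopeptides are prone to escaping Fe3+-NTA, even in 6% acetic acid. Switching to TiO2 does not avoid the problem.

Condition the charged tip with 0.5% acetic acid in water alone, around pH 3, and apply the desalted pool in that solution. Only then wash stringently, using 1% trifluoroacetic acid in 80% acetonitrile. Rinse with loading solution, release the peptides with 200 mM ammonium dihydrogen phosphate, and desalt.

The size of the benefit is uncertain, so begin with an expendable labeled pool, running your old buffer alongside. For each buffer, add equal amounts of TMT-labeled phosphopeptide standards to one aliquot before enrichment and to a matching aliquot afterward. The before-to-after area ratio is your absolute recovery. Dose curves cannot supply it, since losses strike every dose together.

For the experiment itself, quantify by MS3. Discard peptides whose sample reporters sit at noise level or whose carrier-to-sample ratio reaches 100.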